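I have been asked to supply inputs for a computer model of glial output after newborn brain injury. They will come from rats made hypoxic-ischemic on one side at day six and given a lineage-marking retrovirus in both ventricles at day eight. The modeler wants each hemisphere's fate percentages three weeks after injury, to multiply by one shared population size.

The shared population size is the catch. Injured hemispheres hold fewer labeled cells on this schedule, presumably through loss of the dividing progenitors that the virus infects. A common multiplier would inflate every injured-side count. I need R, injured over contralateral labeled cells, at 48 hours after injection and at harvest, and I will first try scoring about 1/R times as much injured tissue, using the harvest value. I will send counts per matched section and ask that the injured side's labeled total be scaled by that same R.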